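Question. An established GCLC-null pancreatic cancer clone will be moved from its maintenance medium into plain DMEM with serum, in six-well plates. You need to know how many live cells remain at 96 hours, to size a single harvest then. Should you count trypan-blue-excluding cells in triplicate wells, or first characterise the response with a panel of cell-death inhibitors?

Model answer. Removing support from a mutant invites assumptions about how it dies. These mislead when a rescue is chosen from them, since blocking one route leaves others open. GCLC-null cells can die largely by apoptosis despite ferroptosis protection, and glutathione ethyl ester may not refill their pool. Cloning can need fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, as glutathione alone can sustain four days' growth but few colonies. Labs' results are mixed, so anyone cloning should check by colony formation.

Here, however, no rescue is being chosen. Apoptosis may well occur, but the number left at 96 hours is measured directly, whatever killed the rest. Count the dye-excluding cells in the three wells, and scale the harvest from their mean.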